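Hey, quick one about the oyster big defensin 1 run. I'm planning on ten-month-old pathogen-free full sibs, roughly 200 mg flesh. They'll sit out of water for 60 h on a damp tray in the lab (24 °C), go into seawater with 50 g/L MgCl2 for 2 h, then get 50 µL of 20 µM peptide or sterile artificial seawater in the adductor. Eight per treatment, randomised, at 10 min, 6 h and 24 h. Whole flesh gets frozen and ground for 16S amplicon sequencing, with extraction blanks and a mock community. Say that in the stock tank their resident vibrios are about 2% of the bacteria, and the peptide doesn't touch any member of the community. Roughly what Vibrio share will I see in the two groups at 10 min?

An inactive peptide means that the two groups should match, but they will only show 2% if the community survives the pretreatment unchanged. Sixty hours in air at 24 °C makes that unlikely. A closed oyster cannot flush out bacteria, its tissues become hypoxic, and resident vibrios, being fast-growing facultative anaerobes, multiply well at that temperature. Pathogen-free status does not remove them, and oysters this small may also weaken or die, encouraging further growth.

Vibrios would need only about a fivefold gain over the other bacteria to reach 10%. Increases of tenfold to a hundredfold or more are plausible under these conditions, although other taxa will grow too. A relative gain of tenfold turns 2% into about 17%, and a hundredfold gives about 67%. Two hours in magnesium chloride will not clear that growth from whole flesh, and ten minutes after injection changes almost nothing.

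Both groups should therefore show a similar, strongly raised Vibrio share, probably tens of percent (very roughly 20 to 60%), with wide variation between oysters. To test the peptide on the resident community, shorten emersion to a few hours or omit it, and sample both from the stock tank and just before injection.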